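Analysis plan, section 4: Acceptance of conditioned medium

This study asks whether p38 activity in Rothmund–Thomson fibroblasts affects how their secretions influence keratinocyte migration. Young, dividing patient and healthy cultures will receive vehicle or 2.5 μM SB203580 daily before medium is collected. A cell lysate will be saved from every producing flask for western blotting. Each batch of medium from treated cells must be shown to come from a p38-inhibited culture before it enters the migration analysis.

Acceptance will rest on a total MK2 blot, because p38 phosphorylates MK2 directly. A batch passes when its paired vehicle lysate shows a doublet at 45–50 kDa and its own lysate retains only the lower band. A persisting upper, activated band will prompt a dosing review. Pairs lacking a vehicle doublet will be recorded as inconclusive.

Phospho-HSP27 (Ser82) will not determine exclusions. Limited evidence indicates that it can fall in healthy fibroblasts yet remain undiminished in successfully inhibited Rothmund–Thomson cells, so using it could selectively discard valid patient batches. We will report its agreement with MK2 for each strain.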